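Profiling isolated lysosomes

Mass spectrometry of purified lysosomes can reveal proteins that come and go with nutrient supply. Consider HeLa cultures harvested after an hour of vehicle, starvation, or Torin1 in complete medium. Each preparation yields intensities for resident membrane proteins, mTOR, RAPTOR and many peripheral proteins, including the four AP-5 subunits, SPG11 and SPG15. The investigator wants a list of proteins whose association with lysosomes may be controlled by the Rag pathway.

Most analysts begin by keeping proteins that move the same way under starvation and Torin1. This filter discards AP-5/SPG11/SPG15, a Rag-dependent complex that rises with starvation but falls below fed levels with the drug. Although both treatments silence mTORC1, starvation releases it from lysosomes and Torin1 traps it there, where it may displace other proteins.

Analyse the two treatments separately. Normalise each preparation to resident lysosomal membrane proteins, then calculate log2(starved/vehicle) and log2(Torin1/vehicle) within each replicate. Inspect mTOR and RAPTOR first, confirming that they decline with starvation and persist or accumulate with Torin1. Next, plot the two ratios against each other. Look for all six subunits where the starvation value is positive and the drug value is negative, and treat their neighbours as candidates for testing by RagC knockdown. Never average the two responses, since they can cancel.

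The pattern does not prove competition, and it is not shared by every Rag partner. TFEB, for instance, accumulates on lysosomes under Torin1. Other cell types and longer exposures need their own comparison.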